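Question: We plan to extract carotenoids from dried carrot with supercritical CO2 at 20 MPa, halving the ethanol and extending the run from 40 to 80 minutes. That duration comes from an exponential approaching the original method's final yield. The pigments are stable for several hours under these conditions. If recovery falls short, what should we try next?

Model answer: Degradation during the longer run is the usual suspect, but the stated stability excludes it.

The forecast assumes that one endpoint suits two conditions. When a property that varies is held constant, other estimates take up the error. Correcting all ants' bites to one optimal jaw angle can likewise skew the scaling of force with size, because the optimum probably varies too. Here, an excessive endpoint would depress the fitted rate and encourage ever longer, fruitless runs.

Weaker fluids can plateau lower, although some keep extracting and nearly draw level. The literature is divided, so carrot needs testing. Collect timed fractions under both conditions for at least 80 minutes, and fit separate plateaus and rates. Re-extract the weaker run's residue at full ethanol, where fresh pigment would show that it was not exhausted. If the weaker curve is still climbing, use its late fractions to judge an extension. If it is low and flat, restore ethanol.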